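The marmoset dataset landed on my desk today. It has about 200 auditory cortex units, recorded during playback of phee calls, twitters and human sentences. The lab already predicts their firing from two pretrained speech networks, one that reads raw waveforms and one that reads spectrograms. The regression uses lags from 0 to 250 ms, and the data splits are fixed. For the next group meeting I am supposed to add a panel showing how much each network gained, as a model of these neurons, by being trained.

Everything in this panel hangs on what I call untrained. My first thought is to shuffle each layer's weights, since that keeps their distribution. But trained weights tend to be larger than initial ones, and scrambling them may saturate units and throw away information about the sound. A fresh network, with its small and usually full-rank matrices, lets most of that information through. If I shuffle, I risk counting damage I caused as something the network learned.

So I will construct both architectures from their configurations with default initialization, using five seeds each. I must make sure the loader brings in no trained weights or stored normalization statistics. Fixed preprocessing stays as it is.

Then I need evidence that these controls work. I will run the same regression, at 0 to 250 ms, directly on each network's input. Early untrained layers should land close to that score. If they are far below it, I will stop and inspect the activations for units that are silent or pinned at their limits.

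I also want a demanding acoustic baseline. I will try a cochleagram and a log-mel spectrogram and pick on validation data, because uncompressed amplitudes would flatter every network. The untrained waveform model may lose to this baseline without being broken, as its check is against its own input.

The panel will show trained minus re-initialized, with the baseline score alongside. I expect a much bigger gain for the waveform model, whose training probably includes learning something like a spectrogram.

If anyone has shuffled scores already, I will divide their gap into trained minus re-initialized, which is the gain, and re-initialized minus shuffled, which reflects the control. There is little direct evidence on how that second piece varies across architectures, and saturation is only a likely explanation. It does depend on the stimuli, so I would compute it separately for calls and sentences. If the controls tie, the choice between them leaves my conclusion unchanged.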